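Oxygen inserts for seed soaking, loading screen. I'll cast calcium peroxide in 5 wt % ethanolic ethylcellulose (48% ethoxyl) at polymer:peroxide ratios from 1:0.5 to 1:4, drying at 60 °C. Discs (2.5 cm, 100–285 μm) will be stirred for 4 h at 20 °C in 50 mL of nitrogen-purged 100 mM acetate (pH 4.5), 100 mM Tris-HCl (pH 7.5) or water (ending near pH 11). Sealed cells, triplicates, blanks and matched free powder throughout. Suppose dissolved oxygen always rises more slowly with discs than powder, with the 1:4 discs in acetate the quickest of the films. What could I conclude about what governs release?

The probe responds to dissolved oxygen, which appears only after water reaches the peroxide, the solid reacts and the products escape. Calcium peroxide also yields hydrogen peroxide, which is relatively persistent in acid and is not counted until it decomposes. This could make oxygen greatly understate peroxide consumption in acetate. However, it works against acetate being quickest, and the powder faces the same chemistry. If the polymer offered no barrier, discs and matched powder should give similar curves.

Breakdown of the film could also produce faster release, but ethylcellulose is a water-insoluble, nonionic ether. Four hours at 20 °C between pH 4.5 and 11 should cause negligible chemical erosion. Pores left by dissolving particles are much likelier, especially at 80% filler.

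Saturation could hide later differences. Fifty millilitres holds only about 2 mg of oxygen under one atmosphere of the pure gas, and a heavily loaded disc could yield several times that. Bubbles could therefore flatten the curves, but would not explain a slower initial rise with discs.

The supported conclusion is that the ethylcellulose matrix slows oxygen delivery, most likely by restricting water entry and product escape, while loading and medium adjust the rate. The 1:4 discs offer more peroxide and probably better-connected pores, and acidic buffer speeds dissolution and removes calcium hydroxide. Early slopes should be compared per unit of peroxide and at similar thickness before crediting porosity. The ranking does not identify a particular diffusion law or measure total peroxide release, so hydrogen peroxide needs its own assay before seeds are soaked.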